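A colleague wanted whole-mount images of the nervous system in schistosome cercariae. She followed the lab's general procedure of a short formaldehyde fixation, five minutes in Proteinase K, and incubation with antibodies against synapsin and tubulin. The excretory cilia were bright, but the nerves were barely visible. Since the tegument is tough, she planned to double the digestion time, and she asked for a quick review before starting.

Take Proteinase K out of the procedure altogether. It impairs synapsin staining, probably by digesting the epitope, and even five minutes at 2 µg/mL often erases neural tubulin labeling while the excretory cilia stay bright. Those cilia show that antibody got inside, but they cannot show that the nerves still have anything for it to bind. Doubling the digestion is likely to make matters worse.

She should start with fresh cercariae, mix the suspension vigorously with an equal volume of 8% formaldehyde in artificial pond water, and fix for 2 hours. After a rinse in PBS with 0.3% Triton X-100, she should permeabilize for 20 minutes in 1% SDS in PBS, then rinse, block and stain. Both antibodies go on these undigested animals, because the most sensitive target decides the preparation.

She should judge success by the cephalic neuropil and the nerve cords. If these remain faint, tyramide amplification is the next thing to try. The evidence for protease damage is qualitative, and she can check it by digesting a spare aliquot.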